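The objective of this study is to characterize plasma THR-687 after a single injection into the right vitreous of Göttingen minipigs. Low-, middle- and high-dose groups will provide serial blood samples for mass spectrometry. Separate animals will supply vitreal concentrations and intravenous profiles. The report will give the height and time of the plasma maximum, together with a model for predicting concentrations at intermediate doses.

We will plan for a broad maximum at approximately 12–24 hours, which sampling around the direct-transfer prediction of two hours would miss.

Two models will be simulated beforehand. Both use dA/dt = −k1·A, with vitreal amount A initially equal to the dose. The direct model delivers k1·A centrally. The transit model delivers k2·B, where dB/dt = k1·A − k2·B and B(0) = 0. One scenario will place k2 within threefold of k1.

Because laboratories report differing timings, a middle-dose pilot will be sampled intensively from hour one through three vitreal half-lives, then sparsely to six. A maximum at the first sample will trigger earlier collection.

Selection will rest on the rise, peak and tail, since total area cannot identify delay. The direct model will be retained if all three match. A clearly later peak will require the transit model, with k1 fixed from vitreal data, systemic rates fixed from intravenous data, and one k2 shared across doses. Central volume will also be estimated if imprecise. After rechecking the shape, we will set the main sampling times to bracket the pilot's observed maximum.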